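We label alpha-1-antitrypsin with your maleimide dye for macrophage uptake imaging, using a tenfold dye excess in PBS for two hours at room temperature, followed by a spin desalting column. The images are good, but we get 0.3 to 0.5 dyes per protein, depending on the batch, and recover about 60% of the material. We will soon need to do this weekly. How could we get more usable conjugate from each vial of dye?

I would mildly reduce the protein first, then cut the dye to about a threefold excess. Antitrypsin has just one cysteine, Cys232, so your ceiling is one dye per protein. A variable fraction is usually capped by cysteine or glutathione, which would explain your 0.3 to 0.5, and extra dye cannot overcome that. Products purified with a reducing step tend to have more free thiol, so check whether your batches came from different sources.

Treat with 2 mM DTT for 30 minutes at room temperature, as there are no internal disulfides to damage. Desalt twice into degassed PBS with 1 mM EDTA at pH 7.0 to 7.2, because leftover DTT consumes maleimide. Label immediately at 2 to 5 mg/mL for two hours in the dark. Compare twofold, threefold and fivefold excesses once, aiming for 0.7 to 0.9 dyes per protein. If labeling stays low, check free thiol with Ellman's reagent and confirm that you correct A280 for dye absorbance.

For better recovery, keep the protein concentrated, use low-binding tubes and stay within the column's recommended load volume, adding a buffer stacker for small samples.

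Dissolve each dye vial in anhydrous DMSO and freeze single-use aliquots, dry and dark, since moisture hydrolyzes maleimide. Better still, label one large batch and store weekly aliquots at −80 °C, which also removes batch variation. Check a thawed aliquot for aggregation and compare its uptake with your current conjugate before switching.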